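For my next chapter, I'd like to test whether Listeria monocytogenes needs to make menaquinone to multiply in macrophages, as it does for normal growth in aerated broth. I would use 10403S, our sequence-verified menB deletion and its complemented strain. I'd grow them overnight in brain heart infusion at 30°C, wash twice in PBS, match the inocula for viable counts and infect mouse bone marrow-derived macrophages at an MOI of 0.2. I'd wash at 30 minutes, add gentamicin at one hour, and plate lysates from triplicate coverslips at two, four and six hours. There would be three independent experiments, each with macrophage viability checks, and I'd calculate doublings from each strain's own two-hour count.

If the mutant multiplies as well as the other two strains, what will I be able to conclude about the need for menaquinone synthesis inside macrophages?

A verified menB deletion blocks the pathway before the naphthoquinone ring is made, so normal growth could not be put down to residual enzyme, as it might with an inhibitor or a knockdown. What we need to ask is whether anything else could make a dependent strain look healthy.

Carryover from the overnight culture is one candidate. Does anything in your design remove it? The washes take away dissolved material, but any quinone acquired from brain heart infusion would sit in the bacterial membrane, where it can work over and over. You are watching only a handful of divisions, so the descendants might still have enough at six hours. Nor does the broth phenotype show that the cells are empty, since vigorous aerobic growth may demand more quinone than life in a macrophage.

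Equal growth would therefore mean only that a mutant raised in rich broth shows no defect between two and six hours. Whether it needs to make menaquinone there would remain open.

For the chapter, prepare the strains in defined medium at both limiting and ample menaquinone, and test each inoculum with and without the compound restored during the assay. Keep calculating doublings from each two-hour count. If depletion produces a defect that supplementation reverses, a borrowed store probably masked the need for synthesis. Normal growth despite depletion would support dispensability over the period you measured.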